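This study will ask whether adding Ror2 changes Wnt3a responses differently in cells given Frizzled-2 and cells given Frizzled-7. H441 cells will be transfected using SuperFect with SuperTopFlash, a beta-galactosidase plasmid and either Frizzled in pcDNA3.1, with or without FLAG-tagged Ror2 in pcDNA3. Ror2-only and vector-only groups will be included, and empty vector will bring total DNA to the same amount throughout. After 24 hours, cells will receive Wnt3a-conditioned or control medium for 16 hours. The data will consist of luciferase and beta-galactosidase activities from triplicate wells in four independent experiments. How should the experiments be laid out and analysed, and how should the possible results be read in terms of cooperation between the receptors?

Run all twelve conditions in every experiment: vector, Frizzled-2 or Frizzled-7, each with or without Ror2 and with or without Wnt3a. The deciding comparison is whether Ror2 changes Wnt3a fold induction by a different factor with each Frizzled.

Divide luciferase by beta-galactosidase for each well, take logarithms and average the triplicates, giving four independent replicates. Fit a factorial model with experiment as a block, and report the Frizzled-2 versus Frizzled-7 contrast of the Ror2-by-Wnt3a interaction with its confidence interval. Show unstimulated values too, since a raised baseline can shrink fold induction.

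The Ror2-only and vector-only groups reveal what Ror2 does with the cells' own receptors. Enhancement beyond that with just one Frizzled, supported by the direct contrast, indicates selective cooperation. Similar extra enhancement with both indicates shared cooperation, while an effect matching Ror2 alone suggests independent contributions. A reduction indicates antagonism, and a wide interval leaves the question open. Cooperation here means a functional interaction in beta-catenin signalling, which need not involve physical binding.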